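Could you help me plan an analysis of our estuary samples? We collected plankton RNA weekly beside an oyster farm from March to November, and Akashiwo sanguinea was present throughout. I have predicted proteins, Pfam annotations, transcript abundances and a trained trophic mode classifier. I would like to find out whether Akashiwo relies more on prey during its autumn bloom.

Most people would pull out the Akashiwo transcripts with one respected database and classify those. However, the classifier cannot tell a silent gene from one the reference failed to capture, so that choice could manufacture your autumn shift or hide it.

Plan on parallel runs with EukProt and PhyloDB. Check their Akashiwo entries first, adding transcriptomes if needed, though shared entries make agreement less persuasive. Use identical searches, starting with best hits above 90% identity as a provisional cutoff. Prepare both sets of profiles with the model's features, zeros for absences and its training scaler. Classify those complete enough for the model, and line up the monthly majority calls from each run. An autumn shift in just one run is unresolved, and the differing contigs and features are where to investigate.

Then chart each bin's KEGG pathway totals in transcripts per million, comparing photosynthesis and carbon fixation with digestion, autophagy and fatty acid degradation. Continued photosynthesis under a heterotrophic label leaves mixotrophy open. Propose a shift only if both runs and these charts support it, and schedule autumn grazing assays to test it.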